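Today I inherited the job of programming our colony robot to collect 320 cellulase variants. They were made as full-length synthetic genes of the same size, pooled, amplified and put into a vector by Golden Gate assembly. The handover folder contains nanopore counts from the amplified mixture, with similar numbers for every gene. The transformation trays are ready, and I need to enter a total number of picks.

Ordinarily I would simulate draws from those counts, but that gives a best case because cloning can drastically rearrange abundances. I need frequencies from the colonies themselves.

I will scrape spare trays holding far more colonies than I could pick and sequence their plasmids. Then I will choose N by averaging 1 − (1 − u·p·q)^N across all 320 genes, including zeros. The scrape gives frequency p, and pilot clones give the usable fraction u and perfect fraction q.

If coverage plateaus early, I will remake the missing genes. Running the robot longer would scarcely find them.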